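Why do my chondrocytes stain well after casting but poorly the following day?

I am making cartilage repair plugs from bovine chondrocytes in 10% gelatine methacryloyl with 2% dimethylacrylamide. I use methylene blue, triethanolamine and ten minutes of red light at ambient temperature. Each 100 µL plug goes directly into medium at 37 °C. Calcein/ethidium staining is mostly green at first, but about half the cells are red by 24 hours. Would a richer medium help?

Hold the plugs at about 4 °C from the start of curing until washing is finished. The likely culprit is residual dimethylacrylamide, most of which can outlast a cure that short. It is considerably more toxic to warm cells, so neither a quick transfer nor richer medium solves the problem. Death takes time to show, which explains your reassuring first stain.

Put the lamp in a refrigerated enclosure and cast into prechilled moulds. After illumination, give each plug two ten-minute baths in about 6 mL of cold medium, allowing longer for thick plugs. Exchange the medium once more before warming. Cold slows crosslinking and also sets gelatine physically, so make sure an acellular plug remains solid after an hour at 37 °C.

At your polymer concentration, chilling before curing may well give a stiffer plug. Use one fixed cooling period, and run compression tests on both the old and new preparations.

The evidence is thin and comes from fibroblasts, and the benefit of cold washing alone is untested. Check that your chondrocytes tolerate the same chill without monomer, then stain both preparations on days 0, 1 and 7.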